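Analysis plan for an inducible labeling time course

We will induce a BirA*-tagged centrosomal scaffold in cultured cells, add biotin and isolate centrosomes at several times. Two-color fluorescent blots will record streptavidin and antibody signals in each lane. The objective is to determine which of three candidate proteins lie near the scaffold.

The natural first analysis would rank candidates by fluorescence and drop those that remain dim. We will not exclude on that basis, because every time point reflects how much labeled protein is recovered as well as where it was. Dictyostelium γ-tubulin stays faint in isolated centrosomes even as its own BirA* fusion strongly labels CDK5RAP2. We do not know whether any of our candidates shares this behavior.

Candidates clearly above a time-matched ligase-only control will be accepted, provided the scaffold fusion localizes correctly.

Each remaining candidate will itself be fused to BirA*. Its line, the scaffold line and the control will be blotted together, with antibodies locating both proteins. Strong self-labeling will not be required of any fusion.

Lines with no signal above background will undergo checks of expression, ligase activity and biotin delivery. Where only other proteins are labeled, the pair will remain unconfirmed and proceed to an independent assay. Where a correctly localized candidate labels a separately resolved scaffold band above background, we will score it as proximal.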